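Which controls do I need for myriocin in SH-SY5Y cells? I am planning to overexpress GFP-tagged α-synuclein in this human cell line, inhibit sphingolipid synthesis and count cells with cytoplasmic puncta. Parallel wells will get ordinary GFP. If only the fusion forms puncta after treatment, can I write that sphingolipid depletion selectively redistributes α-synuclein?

You need one more construct, GFP with a short plasma membrane anchor that works in your cells. α-Synuclein binds membranes and ordinary GFP does not, so your comparison leaves membrane attachment untested.

In budding yeast, strongly overexpressed anchored GFP forms inclusions in most myriocin-treated cells, just as α-synuclein does, while soluble GFP stays evenly spread. The cause is probably a general disturbance of plasma membrane protein traffic. Whether human cells do the same is an open question, which the extra wells will answer for your conditions.

First confirm that the anchored construct outlines untreated cells. Then express it, ordinary GFP and your fusion at similar levels, with empty vector alongside. Give each myriocin or solvent, image at the same time point, and calculate the fraction of expressing cells with puncta. Keep ordinary GFP, since it still controls for expressing the fluorophore.

If anchored GFP stays at the surface while α-synuclein moves into puncta, your claim is better supported. If both form puncta to a similar degree, leave out the word "selectively".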